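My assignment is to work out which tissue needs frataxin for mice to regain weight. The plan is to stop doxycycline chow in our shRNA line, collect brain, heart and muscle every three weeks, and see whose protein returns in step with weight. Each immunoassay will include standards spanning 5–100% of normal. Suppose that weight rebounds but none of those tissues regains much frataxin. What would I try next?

An insensitive assay would be everyone's first thought, but those standards would show whether I could detect a substantial rise.

Before collecting more organs, I should question the intervention. I'm treating it as the return of one protein, although it also clears a drug from the whole body. An animal with a damaged pathway may be made ill by further inhibition that a normal animal shrugs off, and may get better as soon as that inhibition stops.

Doxycycline restrains mitochondrial translation, so it could be that extra load on frataxin-poor cells. If I kept searching, I might settle on the liver, which can regain much more protein, and credit it with weight gain that was really drug relief. Wild-type controls wouldn't warn me. Still, small protein gains might be enough, and other labs report mixed results, so I have to test the idea.

Next, then, I'd restore frataxin with the medicated chow unchanged. I'd put a recoded, shRNA-resistant cDNA into AAVs directed at each candidate tissue, and pilot doses for near-normal expression, always checking the heart for overload. Affected mice, balanced for weight and performance, would be randomized to restoring or empty vector, with a withdrawal group beside them for about twelve weeks.

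Weight gain with a vector would implicate its target tissue. If only withdrawal worked, I'd check delivery, toxicity and prior neuron loss, then give doxycycline to mice made frataxin-deficient by another method, to see whether they are unusually sensitive to it.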